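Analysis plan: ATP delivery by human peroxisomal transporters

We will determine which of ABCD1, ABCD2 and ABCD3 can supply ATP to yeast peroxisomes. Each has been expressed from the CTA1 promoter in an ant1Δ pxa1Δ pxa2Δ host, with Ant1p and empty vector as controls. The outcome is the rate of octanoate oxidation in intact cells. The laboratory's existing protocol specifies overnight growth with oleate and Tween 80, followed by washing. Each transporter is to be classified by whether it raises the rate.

The existing growth medium gives rise to a substrate for two of the three proteins under test. Oleate is converted to oleoyl-CoA, which apparently competes with ATP at ABCD2 and ABCD3. Washing does not remove this bias, and Ant1p and ABCD1 can perform normally while it operates. Classification will therefore rest on ethanol-grown cells, whose β-oxidation capacity is adequate.

**Culture.** After at least 24 hours in selective 0.5% glucose medium, strains will grow overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate (pH 6) and required supplements. Oleate and its ester Tween 80 will both be omitted.

**Measurement.** Washed cells will be suspended at OD600 1 in 9 g/L NaCl without glucose, then diluted tenfold into saline with 50 mM MES (pH 6) and 10 µM [1-¹⁴C]octanoate. Sealed reactions will run for one hour at 28°C before perchloric acid is added and CO₂ is trapped overnight in NaOH.

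**Primary comparison.** Rates will be calculated as (labelled CO₂ + acid-soluble products) / (time × cell number) and compared with empty vector from the same medium. No negative call for ABCD2 or ABCD3 will be based on oleate cultures.

**Competition check.** Parallel cultures and their vector controls will receive oleate for ABCD2 and ABCD3, or 100 µM C22:0 for ABCD1. Competition predicts a reduced gain over vector.

**Confirmation.** Because CoA supply also affects oxidation, positives will be examined with peroxisome-targeted ATeam in MES containing 2% glucose. The ATP signal will be the background-corrected 527/475 nm ratio of the active sensor minus that of the nonbinding sensor. A cytosolic sensor must show comparable ATP across strains.

**Limitations.** Competition has not been demonstrated with purified transporters, and carbon source itself affects metabolism and expression. Existing support for ABCD2 and ABCD3 comes only from oxidation, so their classification will remain provisional until the sensor measurements are complete.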